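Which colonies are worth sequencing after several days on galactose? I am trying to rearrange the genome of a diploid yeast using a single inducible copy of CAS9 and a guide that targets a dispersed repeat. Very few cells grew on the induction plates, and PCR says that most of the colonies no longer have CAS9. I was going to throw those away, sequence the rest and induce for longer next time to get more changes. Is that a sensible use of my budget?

Keep the colonies that lack CAS9, because they are likely to be rearranged too.

Discarding them would make sense if they had lost the gene before any cutting occurred. However, cutting at repeats raises loss of heterozygosity and aneuploidy by orders of magnitude, and either can remove your single copy. The likely history is that a cell picks up a few alterations, loses CAS9 and stops changing, while its neighbors keep cutting and die.

That would also explain why extra time adds so little. Expect about three alterations per clone, excluding aneuploidy, whether you induce for hours or days.

Remove the guide plasmid, since expression leaks on glucose, and sequence a pilot batch picked regardless of CAS9 status. List the event that removed CAS9 separately, because you selected for it. Next time, induce for two to four hours and switch to glucose. Most cells should survive, compared with about one in a thousand on continuous galactose.

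The evidence for these figures is thin and the order of events is inferred, so let your pilot confirm the yield.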